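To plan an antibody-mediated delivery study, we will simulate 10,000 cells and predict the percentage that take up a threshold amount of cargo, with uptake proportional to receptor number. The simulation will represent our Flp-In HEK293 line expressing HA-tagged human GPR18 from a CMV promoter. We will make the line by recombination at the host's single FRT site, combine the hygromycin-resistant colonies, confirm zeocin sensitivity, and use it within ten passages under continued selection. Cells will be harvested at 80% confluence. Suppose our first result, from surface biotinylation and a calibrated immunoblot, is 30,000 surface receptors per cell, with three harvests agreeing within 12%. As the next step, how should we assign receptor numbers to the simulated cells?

The figure of 30,000 comes from a lysate, so it is an average across many cells. Agreement within 12% tells me that this average is reproducible between harvests. It says nothing about differences between cells, and the percentage crossing an uptake threshold depends directly on those differences.

Could the construction of the line justify assuming a narrow spread? A single FRT site removes most variation from integration position, and zeocin sensitivity supports correct targeting, so pooling colonies does not worry me much. Limited passaging and consistent confluence should restrain drift. Incomplete biotinylation could bias the scale, but nothing here particularly suggests that it has.

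Identical integration still does not guarantee identical expression. CMV transcription fluctuates and can become silenced in some cells. Hygromycin resistance is driven by a separate promoter, so selection need not eliminate those cells. Delivery of a GPCR to the surface and its subsequent internalisation add further variation. A broad distribution, perhaps with a nearly negative subpopulation, is therefore a real risk.

Would that change the prediction? If the threshold required 20,000 receptors, a tight population around 30,000 would pass almost entirely. A population with half its cells near zero and half near 60,000 would give the same blot, yet only half would pass. Choosing a lognormal with a guessed width would largely be choosing the answer, and the HA tag should make the shape inexpensive to measure.

I would next run flow cytometry on live, single cells stained cold with saturating anti-HA, assuming the tag is extracellular, with the parental host as the background control. I would then draw the 10,000 receptor numbers from the background-corrected distribution, retaining the dim and negative cells and scaling its arithmetic mean to 30,000. I cannot yet say how heterogeneous this line will be, but I am very sure that the blot alone cannot support the percentage we want to predict.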